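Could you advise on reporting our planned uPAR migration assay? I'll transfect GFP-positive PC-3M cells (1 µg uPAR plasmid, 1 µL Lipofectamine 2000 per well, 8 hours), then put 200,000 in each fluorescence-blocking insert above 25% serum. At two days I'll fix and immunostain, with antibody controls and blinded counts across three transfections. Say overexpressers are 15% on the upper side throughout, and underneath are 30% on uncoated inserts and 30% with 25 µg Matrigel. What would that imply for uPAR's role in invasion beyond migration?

Let's start with what this assay relies on. Matrigel inserts were developed for adherent tumour cells that cross pores, penetrate matrix and stay attached underneath. PC-3M cells have those properties, and 25 µg is a conventional barrier on a 24-well insert. We can check that coating reduces total crossings.

Going from 15% above to 30% below gives us an odds ratio of about 2.4 on both insert types. Dividing the coated enrichment by the uncoated gives 1.

Could lipofection or plasmid expression itself change movement? It could contribute to the enrichment, but both insert types receive the same transfected mixture, so a general motility effect cancels. To hide an invasion benefit, transfection would need to impose a matrix-specific penalty of almost exactly matching size, which is unlikely. An irrelevant tagged protein would help us attribute the migration effect specifically to uPAR.

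We would report that uPAR overexpressers migrate preferentially, with no detectable additional advantage in crossing Matrigel. Give both enrichments and their ratio with its interval across transfections. Their enrichment under Matrigel is accounted for by migration, although this does not show that the cells' endogenous uPAR is dispensable for invasion.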